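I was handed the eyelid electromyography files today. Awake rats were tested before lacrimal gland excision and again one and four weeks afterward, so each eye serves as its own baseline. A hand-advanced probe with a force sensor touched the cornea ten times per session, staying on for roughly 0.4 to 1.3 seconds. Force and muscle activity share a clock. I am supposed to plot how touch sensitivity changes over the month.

The natural first try is to count any muscle burst within a second of contact. But on short touches, my window would run past withdrawal. Early after excision, eyes can blink less under pressure yet often on release, so I could plot a rise where the pressure response actually fell.

I need each touch's own boundaries, which the force trace gives me. A blink burst starting between force onset and loss of contact counts as pressure, including one that displaces the probe. A fresh burst just afterward counts as release. I will try half a second for that, tune it on blinded files, and check matching idle stretches for spontaneous blinks.

Then I will label touches pressure only, release only, both, or neither. My sensitivity curve is 100 × (pressure only + both) / valid touches. Beside it go the release-only percentage and their sum at every session.

Support for the reversal is slim, and our probe may behave differently, so I will see whether the curves diverge. I cannot call release bursts pain or artifact, since their cause is unknown.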